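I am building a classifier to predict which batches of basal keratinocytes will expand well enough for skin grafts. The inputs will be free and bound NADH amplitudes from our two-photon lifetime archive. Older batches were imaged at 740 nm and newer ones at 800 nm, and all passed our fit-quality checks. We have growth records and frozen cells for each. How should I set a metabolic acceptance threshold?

Hold off on pooling the archive, or your classifier may learn laser settings and keratin content. Keratin overlaps NADH in both color and location, and its 1.5 ns lifetime enters the "bound" amplitude while passing fit checks. Its contribution jumps from approximately 780 nm onward.

Most of the benefit will come from reimaging the newer batches within 720–750 nm, detecting at 450–470 nm. Confirm that 740 nm is suitable by measuring NADH, keratin, both mixed, your cells and fibroblasts over 725–810 nm. It should precede any lengthening toward 1.5 ns that distinguishes your cells from fibroblasts.

Refit two exponentials convolved with the instrument response. From their amplitudes and lifetimes, calculate τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), train on its distributions, and validate the threshold on held-out batches.

Before calling that threshold metabolic, blot the batches for keratin and, where possible, compare keratin 14 knockdown with non-targeting controls. Keratin contributes even at 740 nm, leaving a₁/a₂ an apparent ratio. The evidence, mainly from solutions and monolayers, provides no conversion for your 800 nm files.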